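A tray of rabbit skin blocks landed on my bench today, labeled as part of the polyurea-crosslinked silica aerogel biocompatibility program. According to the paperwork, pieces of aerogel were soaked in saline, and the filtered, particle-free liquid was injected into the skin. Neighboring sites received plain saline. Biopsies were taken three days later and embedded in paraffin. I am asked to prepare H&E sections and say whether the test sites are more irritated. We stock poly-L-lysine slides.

The material's name makes me pause over the slides. When a section contains this aerogel as a solid, that part readily lifts off poly-L-lysine early in staining and may take adherent cells along. For an embedded implant I would ask for glass coated with egg albumin.

These rabbits, though, received only a particle-free extract. The blocks contain ordinary skin with no aerogel in it, so our stock slides will do.

I will cut at 5 µm through the center of each injection site, mount on poly-L-lysine, dry the sections well and stain test and saline sites together. Then I will have someone code the labels before I grade edema, inflammatory infiltrate, hemorrhage and necrosis. A needle causes some injury by itself, so I will compare test sites with saline sites from the same rabbit.

If I see clear spaces in the dermis, I will work through the usual possibilities, such as edema, vessels, shrinkage or tears. I can start cutting this afternoon.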